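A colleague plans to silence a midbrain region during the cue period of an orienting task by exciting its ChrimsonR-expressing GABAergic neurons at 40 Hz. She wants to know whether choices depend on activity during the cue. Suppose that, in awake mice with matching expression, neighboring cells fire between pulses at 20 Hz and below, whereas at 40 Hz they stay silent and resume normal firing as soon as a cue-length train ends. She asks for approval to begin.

The plan is sound. Fast trains are a concern when inhibition carries on past the light and could affect the following epoch, as in mouse secondary motor cortex, where 10 Hz already silences fully. In her region, firing comes straight back after 40 Hz, so no suppression spills beyond the cue. Slower trains let spikes through, and borrowing the cortical rate would merely weaken her manipulation. She should keep the same power and pulse width, run the task at 40 Hz, and compare choices on light and no-light trials as intended.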